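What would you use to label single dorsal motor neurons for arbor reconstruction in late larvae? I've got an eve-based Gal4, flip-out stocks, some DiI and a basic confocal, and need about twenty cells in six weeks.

I'd use heat shock flip-out with membrane GFP, which suits a basic confocal and should give twenty cells in six weeks. Combine hs-FLP, your Gal4 and a UAS-FRT-stop-FRT-mCD8::GFP reporter. First check that the driver is still active in third instars, since RRa generally persists, whereas RN2 fades. One copy of RRa may show only aCC by then, so if you want RP2, bring the driver in from both parents. This may not hold for every stock or for flip-out reporters, so check which cells appear in your pilot.

- Set up crosses now at 25°C. Shock separate batches of first instars in a 37°C water bath for 5, 15 and 30 minutes, keeping an unshocked control. Aim for one to three well separated cells per nerve cord.
- Fillet wandering larvae with the CNS and nerves attached, so you can identify cells by their targets. aCC supplies muscle 1, while RP2 supplies several dorsal muscles.
- Fix for 20 to 30 minutes in 4% formaldehyde, stain for GFP, and mount dorsal side up with spacers to avoid flattening the dendrites.
- Image with a 60x or 63x oil objective, 0.1 µm pixels and 0.3 µm steps, then trace in Fiji's SNT.

Allow two weeks for the pilot, two for collection and two for tracing, sticking to one cell type and similar segments.

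If the driver fades, RN2-FLP with a ubiquitous flip-out Gal4 makes labeling permanent. If building stocks would take more than a generation, backfill with DiI from the terminal, though fine branches fill less reliably.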